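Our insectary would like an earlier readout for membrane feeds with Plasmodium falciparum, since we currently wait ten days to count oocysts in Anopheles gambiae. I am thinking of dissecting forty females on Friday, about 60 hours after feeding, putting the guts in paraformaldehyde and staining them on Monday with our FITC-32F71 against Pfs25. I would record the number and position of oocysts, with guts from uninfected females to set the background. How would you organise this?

Stain the guts whole and unfixed on Friday, and image them that day. Paraformaldehyde apparently stops 32F71 recognising ookinetes, and you cannot assume that oocysts, or a briefer fixation, will fare better. A successful feed could look sterile on Monday, while your uninfected guts would look exactly as expected.

Dissect between 56 and 62 hours and place the intact guts in PBS containing the conjugate. Leave out detergent, as the antigen is exposed on the parasite. Try several dilutions, beginning with half an hour at room temperature. That timing comes from homogenate staining, so adjust it if necessary. Wash, mount in a consistent orientation and look promptly, within containment, for round bodies outlined in green on the basal surface.

The evidence on fixation is limited. Check it beforehand by splitting a known infected batch between fresh staining and your proposed treatment, with negatives for each.

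Keep your day 10 counts for every cohort. Oocyst death may make them lower, but heavy infections after a blank Friday mean the early assay failed.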